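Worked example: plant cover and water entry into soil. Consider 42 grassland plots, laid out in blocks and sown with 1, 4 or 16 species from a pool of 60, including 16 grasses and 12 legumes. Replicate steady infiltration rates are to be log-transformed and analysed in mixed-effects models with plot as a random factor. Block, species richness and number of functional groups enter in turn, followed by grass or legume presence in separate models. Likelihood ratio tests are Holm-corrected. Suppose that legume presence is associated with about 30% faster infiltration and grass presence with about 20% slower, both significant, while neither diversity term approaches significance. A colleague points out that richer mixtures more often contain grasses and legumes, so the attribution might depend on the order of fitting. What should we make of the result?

The result supports an effect of plant composition: water enters faster with legumes and more slowly with grasses, with no detectable effect of diversity itself. Fitting order could mislead us if grasses or legumes had entered first and taken credit for variation shared with richness. Here the diversity terms had first claim on that variation and still explained little, while grass and legume presence each remained significant after adjustment for diversity and Holm correction. The chosen order therefore already answers the colleague's concern. The opposing effects also fit the flat richness trend, since rich mixtures usually contain both groups, whose effects would roughly cancel (1.3 × 0.8 ≈ 1).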